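Dear colleague,

The standard fly expression vector has one job, which is to keep a gene quiet until an activator is crossed in. With several Wnt signalling genes, the injected animals die before that cross can happen. The promoter probably murmurs along unaided, and these proteins act in tiny amounts.

Bacteria offer a gentler example. Put a high-copy plasmid that calls for T7 polymerase into a strain without any, and you can still induce useful amounts of protein, perhaps because the resident polymerase steps in. Neither missing component guarantees silence, which brings me to your proposal.

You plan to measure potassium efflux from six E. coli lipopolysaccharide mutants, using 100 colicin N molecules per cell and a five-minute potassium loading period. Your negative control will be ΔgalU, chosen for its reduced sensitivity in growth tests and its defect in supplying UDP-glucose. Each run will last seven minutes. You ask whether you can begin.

Your baseline rests on a shortage, and a shortage can leave ample material when little is needed. Like the unactivated fly gene and the supposedly unread plasmid, your control probably still makes some product, here receptor. A sliver of a million lipopolysaccharide molecules would exceed your dose. Your floor would sit near your ceiling, hiding real differences among the six.

Please revise it first. Deleting this supplier barely lowers colicin N efflux, while deleting the transferase gene waaG or waaF stops it. Growth is a poor guide, rating ΔgalU and ΔwaaG alike. Move ΔgalU among the test strains and make ΔwaaF your control. Pilot it three times at your exact dose and duration, and proceed once its treated and untreated traces agree.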